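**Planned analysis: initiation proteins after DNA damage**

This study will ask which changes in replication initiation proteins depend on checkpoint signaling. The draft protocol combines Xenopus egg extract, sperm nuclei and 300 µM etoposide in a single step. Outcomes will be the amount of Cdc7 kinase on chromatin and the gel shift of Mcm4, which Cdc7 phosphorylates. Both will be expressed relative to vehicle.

A difference from vehicle will not by itself count as checkpoint regulation. When this dose accompanies sperm into Xenopus egg extract, nuclei are stunted and both outcomes fall. The checkpoint inhibitor caffeine brings back the Mcm4 shift while Cdc7 stays low.

Because findings vary among laboratories, a pilot will set our schedule. Reactions will contain sperm at 10 ng DNA/µl at 23 °C. We will cross three factors: vehicle or etoposide, addition at 0 or 30 minutes, and presence or absence of 5 mM caffeine. Chromatin Cdc7, Mcm4 and a checkpoint marker will be blotted at several common times after sperm addition, and nuclear size will be recorded at 90 minutes.

A schedule fails if it yields small nuclei or Cdc7 loss that caffeine cannot reverse. If only time zero fails, we will adopt 30 minutes, conditional on checkpoint activation. If neither fails, the draft stands. If both fail, or the delay leaves no checkpoint signal, we will pilot the restriction enzyme EcoRV likewise. We will then score caffeine rescue separately for each outcome.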